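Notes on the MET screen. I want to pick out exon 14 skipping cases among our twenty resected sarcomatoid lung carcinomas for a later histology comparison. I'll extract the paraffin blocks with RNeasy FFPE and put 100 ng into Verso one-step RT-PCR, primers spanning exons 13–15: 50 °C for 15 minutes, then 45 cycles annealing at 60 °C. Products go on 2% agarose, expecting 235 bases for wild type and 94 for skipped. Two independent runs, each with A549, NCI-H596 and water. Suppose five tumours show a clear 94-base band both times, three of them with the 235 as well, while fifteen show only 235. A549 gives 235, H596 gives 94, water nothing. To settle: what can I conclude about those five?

The gel reports the length of whatever the primers amplify. The gap between 235 and 94 bases is 141, exactly the length of MET exon 14, so the short band is what an exon 13–15 junction should give. Genomic DNA would include introns and could not give this product by normal amplification.

The main concern is that 45 cycles could turn a trace of incidental skipping into a clear band, especially as fragmented paraffin RNA favours the shorter target. If that were enough here, short bands should appear widely or come and go between runs. Instead, the same five are positive twice, while fifteen similarly processed tumours give only 235. Three positives also amplify 235, so their RNA is not simply too degraded for the wild-type product. The other two have no such internal check, but five in twenty is a plausible frequency for sarcomatoid carcinoma, and background splicing is an unlikely explanation overall.

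Primer artefacts or carry-over from H596 could also give a short band. Primer dimers are usually smaller, and either problem would have to select the same five samples twice while sparing water, A549 and the other tumours. Contamination of individual extracts would repeat, but nothing points to it. With no true skipping, the expected picture would be 235 alone, with some failed reactions or erratic faint bands.

The five can therefore be classed as positive for MET exon 14 skipping transcripts for the histology comparison, making 25% of the series. The accompanying 235 band in three is expected from normal cells or a retained wild-type allele. Its absence in two does not establish homozygosity, because degradation or preferential amplification can hide it. Sequencing the short band would confirm the junction, while identifying the causal mutation would require DNA sequencing.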